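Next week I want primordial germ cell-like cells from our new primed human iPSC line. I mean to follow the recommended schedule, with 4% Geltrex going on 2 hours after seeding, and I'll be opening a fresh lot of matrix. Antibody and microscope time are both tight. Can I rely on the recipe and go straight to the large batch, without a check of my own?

The natural move is to follow the recipe and trust cultures that look right. It is the correct starting point, since it works in several embryonic and induced lines and in different media. I should expect a few percent germ cell-like cells by day 3 without BMP4. But I can't assume a new matrix lot will behave, and shape won't reveal such a small population.

Do I need late wells too? Next-day overlays give mainly epiblast-like cysts or amnion on day 5, without germ cell-like cells. That is probably down to timing, but scoring day and overlap with ROCK inhibitor differ as well. A few extra wells will show whether the schedule matters for my line.

I'll split one suspension between 2-hour and 24-hour overlays, withdraw Y-27632 from both at 24 hours, and renew the Geltrex daily. On days 3 and 5, I'll score the fraction co-expressing TFAP2C, NANOG and SOX17. Two empty groups would send me to the line, lot and stain. The small plate goes first, and I'll scale up the winner.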